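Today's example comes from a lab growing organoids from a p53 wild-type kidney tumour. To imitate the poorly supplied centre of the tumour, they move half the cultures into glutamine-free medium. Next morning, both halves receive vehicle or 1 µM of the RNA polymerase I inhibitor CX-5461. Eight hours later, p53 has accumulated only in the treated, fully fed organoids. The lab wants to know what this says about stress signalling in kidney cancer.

A quick report would declare the signal from nucleolus to p53 broken, when it may never have been sent. Without glutamine, 1 µM can leave pre-rRNA undepleted, and p53 stays low despite ongoing uL5 and uL18 production. So compare vehicle, 1 and 10 µM in each medium, measuring p53 and pre-rRNA against that medium's vehicle. Around 10 µM can bring back both responses, though that figure comes from colorectal cultures and needs testing in these organoids. Take the lowest concentration that changes both. Look downstream only when pre-rRNA falls and p53 fails to follow.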